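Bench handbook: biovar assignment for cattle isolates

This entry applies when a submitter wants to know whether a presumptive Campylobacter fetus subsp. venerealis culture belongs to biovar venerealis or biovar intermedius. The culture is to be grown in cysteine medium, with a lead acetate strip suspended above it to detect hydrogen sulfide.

Give every negative strip five days before accepting it.

1. Verify nahE and ISCfe1 by PCR, preferably with ISC2 primers, because subsp. fetus usually blackens strips too.
2. Inspect at 72 hours and reincubate the negatives, because some intermedius cultures still look like venerealis then.
3. Inspect again on day five, when most of those will have turned. With valid controls, record positives as intermedius.
4. Test the remainder by L-cysteine transporter PCR, since intermedius can stay negative. Record 310 bp as venerealis. For 714 bp, favour intermedius and give both findings.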